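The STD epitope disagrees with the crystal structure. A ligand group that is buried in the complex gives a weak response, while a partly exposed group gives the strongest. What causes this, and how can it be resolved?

The commonest cause is a difference in relaxation. STD reflects saturation received from nearby protein protons and how long the ligand retains it, so a slowly relaxing, exposed group can outscore a buried one. Measure the ligand T1s, record a buildup from about 0.25 to 4 s, and compare initial slopes. If the ranking then matches the crystal, you are done.

If it doesn't, consider these causes:

- The pocket may be poorly saturated or contain few nonexchangeable protons, while the exposed group rests against a strongly saturated methyl. Compare aliphatic and aromatic irradiation, and inspect proton distances in the structure.
- The strong group may be irradiated directly. A ligand-only control reveals this, and moving the frequency or lowering the power fixes it.
- Exchange broadening may nearly erase the buried group's signal, especially with a spin-lock filter, so normalization favors whatever stays sharp. Compare an unfiltered off-resonance spectrum with the free ligand's. Severe, selective broadening suggests involvement, so read it alongside the surviving STD and drop the percentages. More ligand or a competitor should sharpen the lines.
- Excess ligand may occupy a second, weak site. Add a known competitor for the pocket and subtract the STD that survives, or lower the ligand concentration.
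- The solution pose may really differ. Check the ligand's electron density and whether crystal contacts hold it in place.

To settle it, provided the lines stay sharp, calculate the expected STD from the crystal coordinates with CORCEMA-ST. If a mismatch persists, use protein chemical shift mapping or intermolecular NOEs before proposing a new binding mode.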